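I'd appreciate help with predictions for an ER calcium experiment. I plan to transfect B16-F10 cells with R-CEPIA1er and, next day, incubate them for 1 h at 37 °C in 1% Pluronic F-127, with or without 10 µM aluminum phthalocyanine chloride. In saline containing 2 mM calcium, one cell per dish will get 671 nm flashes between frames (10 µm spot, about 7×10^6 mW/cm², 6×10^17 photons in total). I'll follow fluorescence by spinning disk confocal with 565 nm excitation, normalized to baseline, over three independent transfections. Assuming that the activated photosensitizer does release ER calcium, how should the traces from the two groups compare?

Let's follow one cell. Overnight it puts R-CEPIA1er into its ER, where high calcium keeps the indicator bright. It then spends an hour in Pluronic, a mild surfactant shared by both groups, with or without photosensitizer entering its membranes. In 2 mM calcium saline its stores should stay full. The phthalocyanine absorbs weakly at 565 nm, so gentle imaging should leave a usable baseline.

Then the flashes arrive. We calculate roughly 5.5 mW in the spot and 0.18 J overall, or about 30 seconds of illumination. Because this is a melanoma cell, we should ask whether melanin heats it even without photosensitizer. Absorbing 1% of the beam would give roughly 1–2 °C, dissipating between flashes. Damaging heating would need nearer 10%, plausible in a heavily pigmented cell but unlikely in a typical pale one. R-CEPIA1er itself barely absorbs at 671 nm.

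In the loaded cell, singlet oxygen forms and calcium leaves the ER. The pumps try to refill it, but are themselves vulnerable to oxidation. Singlet oxygen could also damage the indicator and exaggerate the dimming. That matters for quantifying depletion, especially within the spot, but it acts in the same direction as release.

We therefore expect the photosensitizer traces to fall clearly below 1 after the flashes start, over seconds to tens of seconds, with little recovery. Controls should stay near 1, apart from slight imaging bleaching. We would choose lightly pigmented cells and, before converting the drop into calcium, check that ionomycin with high calcium restores brightness.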